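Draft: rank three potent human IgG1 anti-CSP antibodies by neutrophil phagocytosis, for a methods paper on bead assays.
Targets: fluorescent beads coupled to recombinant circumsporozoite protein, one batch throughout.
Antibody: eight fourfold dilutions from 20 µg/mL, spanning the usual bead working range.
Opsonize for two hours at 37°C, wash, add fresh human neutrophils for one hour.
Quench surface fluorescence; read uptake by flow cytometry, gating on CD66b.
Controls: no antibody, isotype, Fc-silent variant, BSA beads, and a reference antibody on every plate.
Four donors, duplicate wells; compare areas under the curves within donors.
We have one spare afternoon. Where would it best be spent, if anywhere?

During the two hours with antibody, CSP coupled to a bead stays where it is. A live sporozoite can shed its antibody-bound coat, which would complicate a ranking of potent antibodies, but your beads have no such mechanism, and your claim concerns bead assays. The wash then removes free IgG that might compete for Fc receptors. Some bound antibody may come off during the next hour, although the CSP repeats favour two-armed binding, and differences in retention are a fair part of what you are ranking.

With potent antibodies, the upper wells may all saturate. Your series runs down to about 1.2 ng/mL, however, covering more than four orders of magnitude across the usual working range, so the rising parts of the curves should be captured. Antibody could also bridge beads into clumps at some concentrations. That remains a modest risk, but comparing whole curves limits the influence of an odd dilution, and a preliminary titration would largely duplicate the experiment.

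When the neutrophils arrive, some beads will be taken up regardless of antibody. The no-antibody and isotype wells measure that background, BSA beads test antigen specificity, and the Fc-silent variant shows whether uptake depends on Fc engagement. Other beads will still be attached outside at the end. Quenching addresses these, and although it can be incomplete when dye is embedded in the bead, all three antibodies share an IgG1 backbone and the same beads. Any leftover surface signal should broadly follow the same opsonization that drives uptake, making a reversed ranking unlikely.

Neutrophils change as they wait and differ considerably between people, but you use them fresh and compare within donors, with a reference antibody to expose plate differences. One bead batch keeps antigen density constant. Four donors may not separate two nearly equal antibodies, in which case a tie is a legitimate result that one more afternoon would be unlikely to resolve.

I don't see an extra experiment likely to change your plan. Keep the afternoon free and run the assay as drafted.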